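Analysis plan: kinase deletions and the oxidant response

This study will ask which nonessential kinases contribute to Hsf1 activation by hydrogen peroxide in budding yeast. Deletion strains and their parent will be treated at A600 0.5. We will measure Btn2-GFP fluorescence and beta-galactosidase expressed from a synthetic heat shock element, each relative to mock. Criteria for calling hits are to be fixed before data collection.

Automatically requiring both signals could eliminate responses, since in BY4741 peroxide can induce the synthetic reporter alone, although both detect heat. Because laboratories' findings differ, we will first test three parental cultures with mock, heat and two peroxide doses at early and late times.

If both reporters detect peroxide at the screening dose, time and density, hits must alter both. If neither does, we will examine target mRNA before proceeding. If one does, it alone will determine hits, which will be reported as candidates pending tests of Hsf1 dependence.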